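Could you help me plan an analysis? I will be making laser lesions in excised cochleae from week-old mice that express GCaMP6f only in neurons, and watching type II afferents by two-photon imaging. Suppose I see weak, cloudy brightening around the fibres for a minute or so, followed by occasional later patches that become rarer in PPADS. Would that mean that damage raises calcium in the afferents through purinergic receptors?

That result would not be enough. Non-neuronal cochlear tissue commonly brightens in mice with GCaMP only in neurons. Its damage response lasts about a minute, and PPADS reduces the activity, though this isn't established for the immediate response. You could see everything you describe without any neuronal calcium rise.

Your priority is tissue with no indicator. Evidence from wholly indicator-free animals is thin, so measure it on your own rig. Lesion several sites in about three week-old animals at your usual settings, run the same analysis, and compare raw fluorescence changes with those in your GCaMP mice.

Next, confirm expression by GFP immunostaining, and outline fibres and cloudy patches separately on standard-deviation projections. The fibre outlines may still contain intrinsic light.

For the drug, ablate once without it, then in 100 µM PPADS at a fresh site tens of microns apical in the same cochlea. Run drug-free pairs too. Pooling across animals can hide the effect, but pairing won't identify the light's source.

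If the indicator-free tissue barely changes, proceed normally. Otherwise, include it in every condition, PPADS included, and credit calcium only with the clear excess in verified fibres.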